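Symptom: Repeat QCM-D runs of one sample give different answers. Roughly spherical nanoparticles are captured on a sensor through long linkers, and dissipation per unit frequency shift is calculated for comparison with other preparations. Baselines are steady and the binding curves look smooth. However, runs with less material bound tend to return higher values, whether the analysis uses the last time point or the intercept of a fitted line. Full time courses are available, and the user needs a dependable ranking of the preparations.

Likely cause: Particles suspended above a sensor affect one another through the surrounding fluid, even when far apart. Frequency shift remains proportional to coverage, but dissipation rises only as about its 0.85 power. Their ratio therefore loses around 10% with each doubling of bound material. No constant low-coverage value is experimentally reachable, so an intercept reflects the fitting window and does not describe a lone particle.

Remedy: Rank the preparations by the prefactor of a power law.

1. Select runs with matching linker, buffer, overtone and frequency normalization.
2. Set ΔD and Δf to zero immediately before particles bind. Any offset left from linker deposition will distort the fit.
3. Retain data from where both signals clearly exceed noise and drift until binding levels off. Bin them so that plateau points do not swamp the rest.
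4. Fit log ΔD against log |Δf| with a free slope, β. Expect about 0.85, or nearer 0.8 for radii around 15 nm.
5. Fix one β for every run, choosing 0.85 unless the data favor another common value. Calculate ln a as the average of ln ΔD − β ln |Δf|.
6. Verify that ΔD/|Δf|^β stays level and that a survives refitting over a window common to all runs.
7. Record a, β, the units and the range. Tethered vesicles typically fall around 0.1–0.3 with ΔD in units of 10⁻⁶ and Δf in Hz.

If slopes disagree: The prefactors cannot be compared. Use ΔD at an identical |Δf|.

Interpretation: Bigger particles and longer linkers both raise a, and the medium also affects it. Match these before invoking softness.

Scope: Support is strongest for radii of 25–100 nm near 35 MHz, area coverages of about 0.03–0.5, and gaps exceeding roughly 10 nm. Evidence is thinner elsewhere, including for mobile tethers on fluid bilayers, so rely on step 4 there. For directly adsorbed particles, continue extrapolating the low-coverage ratio linearly.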